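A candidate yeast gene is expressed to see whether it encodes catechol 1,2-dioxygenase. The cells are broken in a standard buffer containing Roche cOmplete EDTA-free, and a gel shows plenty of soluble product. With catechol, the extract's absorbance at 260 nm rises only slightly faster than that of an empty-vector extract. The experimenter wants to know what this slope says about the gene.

Catechol cleavage produces cis,cis-muconate, which absorbs at 260 nm with a coefficient of 16.8 per mM per cm. Using the slope above the empty-vector background, Beer's law gives:

U/mL = (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).

This measured activity is the enzyme's original activity multiplied by the fractions surviving the buffer and storage. A small product cannot reveal which factor is small. With this cocktail, the buffer fraction can be well below one tenth, so a working enzyme can look dead. That sensitivity is established for only one yeast enzyme and needs checking in others.

To isolate it, first bring the storage fraction close to one by assaying promptly without freezing. Then vary only the buffer, lysing halves of a fresh pellet cold with and without cocktail. Finally, return cocktail to some untreated lysate at the original dose and exposure time.

A rise on omission and a fall on addition demonstrate interference with a functional enzyme. Iron loading and annotation become the next questions only if fresh, untreated lysate remains inactive.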